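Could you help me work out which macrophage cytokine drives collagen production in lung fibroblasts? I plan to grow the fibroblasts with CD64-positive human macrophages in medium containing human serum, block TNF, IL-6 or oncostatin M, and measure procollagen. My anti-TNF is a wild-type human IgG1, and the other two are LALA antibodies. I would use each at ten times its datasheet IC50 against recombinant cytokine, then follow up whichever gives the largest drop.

First establish that each antibody blocks its target with the macrophages present. Otherwise you could mistake a difference in blockade for a difference in the cytokines' importance.

Against IL-23, wild-type IgG1 and LALA versions are equivalent in a premix, but the Fc that binds Fcγ receptors confers about 5 to 20 times greater potency in co-culture with CD64-positive THP-1 producers. If this reflects antibody trapping cytokine at the producer's surface, your macrophages might similarly favor the anti-TNF. With different targets and cells, I would measure that instead of applying a correction factor.

1. Obtain wild-type and LALA versions of each clone, with corresponding isotype controls.

2. Choose a reporter for each cytokine and confirm that its signal reflects that target in macrophage medium. Collagen cannot serve here, because an unchanged level could mean either failed blockade or an irrelevant cytokine.

3. Titrate each pair on one plate, both in macrophage-reporter co-culture and premixed with macrophage-conditioned medium, using the same reporter. Reach both plateaus, since either format could depart from its soluble IC50.

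4. Keep your human serum in both assays. Its IgG competes for Fcγ receptors and could narrow any gap.

5. Run an antibody-free time course and read at its peak. Divide the LALA IC50 by the wild-type IC50 in each assay.

6. Where a gap emerges only with macrophages present, select the antibody from co-culture curves in the format you will use. Elsewhere, the soluble assay will do for selection.

7. Run the fibroblast experiment, preferably with one Fc format throughout, at doses on each antibody's co-culture plateau of inhibition. Check that blockade lasts for the culture period, and compare procollagen with the matching isotype wells.

Set aside the datasheet multiples, and follow up the cytokine whose verified blockade reduces procollagen most.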